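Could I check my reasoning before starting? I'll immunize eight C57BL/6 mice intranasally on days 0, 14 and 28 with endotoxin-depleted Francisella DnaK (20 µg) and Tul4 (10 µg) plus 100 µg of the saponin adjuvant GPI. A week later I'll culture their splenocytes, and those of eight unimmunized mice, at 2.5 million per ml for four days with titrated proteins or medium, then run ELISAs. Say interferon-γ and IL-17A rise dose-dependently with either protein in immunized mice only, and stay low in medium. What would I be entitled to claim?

Let's follow the material from the nose to the ELISA. We give protein and GPI together, so our first worry is that the adjuvant leaves spleen cells generally activated, which the unimmunized mice wouldn't control for. But the last dose is a week before harvest, we wash the cells, and we add no GPI to the cultures. Any cells still secreting on their own would show up in the medium wells, and those stay low. To fool us, GPI would have to leave cells quiet in medium yet ready to make both cytokines, dose-dependently, on meeting either protein.

That takes us to what goes into the well. Could the proteins act as innate stimuli? Residual endotoxin, or lipid on Tul4 if it is acylated, could do so, but the preparations are endotoxin-depleted and the naive cells see the same material without responding. An innate effect would have to go from undetectable to substantial purely through adjuvant exposure, for both proteins. That is much less likely than ordinary recall after three immunizations. A GPI-only group would close the gap formally, but I wouldn't expect it to change our reading.

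Next we follow the cytokine. Some primed cells stay in the airway and draining nodes, so we sample only the splenic share. Over four days those cells divide, secrete and consume some cytokine, and may recruit bystanders such as NK cells. Our final number is therefore net accumulation. That affects its size, but the response still depends on both immunization and added antigen.

So we can claim that intranasal DnaK and Tul4 with GPI induces systemic, antigen-specific cellular recall responses to each protein, with interferon-γ and IL-17A production consistent with Th1 and Th17 priming. We would need intracellular staining or depletion to assign the cytokines to CD4 cells, and we haven't yet shown mucosal immunity, lasting memory, protection, or that GPI was necessary.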